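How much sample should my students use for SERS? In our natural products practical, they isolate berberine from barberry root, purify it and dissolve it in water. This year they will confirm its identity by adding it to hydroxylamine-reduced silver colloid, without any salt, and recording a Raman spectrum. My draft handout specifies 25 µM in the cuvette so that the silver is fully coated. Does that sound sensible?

Saturating the surface is the usual choice, but here it costs severalfold in signal, because berberine also controls how the silver clusters. Intensity peaks sharply near 1 µM, is weak at 10-100 µM and disappears at 0.1 µM.

Have them add 0.1 mL of 20 µM solution to 1.9 mL of colloid and measure straight away. The optimum is approximate, so try neighbouring doses beforehand, looking for the strongest extinction band near 700 nm. Merely seeing aggregation won't identify the best dose, and neither will calculating monolayer coverage.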